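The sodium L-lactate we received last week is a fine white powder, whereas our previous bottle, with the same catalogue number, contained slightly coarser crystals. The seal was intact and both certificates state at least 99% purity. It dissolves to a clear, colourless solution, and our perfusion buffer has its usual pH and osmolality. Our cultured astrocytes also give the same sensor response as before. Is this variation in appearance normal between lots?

Yes, that's normal. Crystal size depends on crystallisation, drying and milling, which vary between lots, and it makes no difference once the salt dissolves. Your unchanged pH, osmolality and astrocyte response already cover what matters, so carry on using it at the same concentration.

Sodium lactate is very hygroscopic and fine powder takes up water faster, so two habits help:

- Keep it tightly capped with desiccant, and let a refrigerated bottle reach room temperature before opening.
- Weigh it quickly, or make a 1 M stock (112 mg per mL of final solution), filter it and freeze aliquots at −20 °C.

Note the new lot number in your records as usual.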